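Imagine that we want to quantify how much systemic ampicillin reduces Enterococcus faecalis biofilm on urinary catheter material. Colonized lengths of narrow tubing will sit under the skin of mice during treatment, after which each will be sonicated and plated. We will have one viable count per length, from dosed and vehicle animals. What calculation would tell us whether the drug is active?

Under the skin, no blood flows through the tubing, yet each count includes the bacteria inside it. Let f be the fraction of bacteria the drug reaches and s their survival relative to vehicle. If the rest are unaffected, the observed reduction is

D = −log10(1 − f + fs).

With f = 0.5, even complete killing gives only about 0.3 log. A small D therefore cannot distinguish poor killing from poor access. Restricted access is only a possible explanation, but with S. aureus, vancomycin can indeed fail in intact pieces while lowering counts on split ones.

It follows that we should vary the geometry while holding animal and dose fixed. Split half the lengths along their axis before inoculation, and implant them lumen down in the same mice as intact lengths, in separate pockets. Treat once untreated counts plateau, including a reference drug group. Estimate D for each form as vehicle minus treated mean of the per-mouse average log10 counts, and repeat the pilot.

If both values are near zero, check dose, susceptibility and tolerance. If both show similar reductions, retain intact tubing. If D is clearly larger for split tubing, adopt it and report activity against tissue-exposed biofilm.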